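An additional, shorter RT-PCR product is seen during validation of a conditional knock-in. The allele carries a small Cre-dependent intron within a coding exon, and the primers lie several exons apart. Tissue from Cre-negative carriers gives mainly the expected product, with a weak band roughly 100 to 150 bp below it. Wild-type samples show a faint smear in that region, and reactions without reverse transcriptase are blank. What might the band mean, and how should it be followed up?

The likeliest explanation is low-level skipping caused by the inserted intron. Even without Cre, its donor can splice directly to the next native exon, dropping the part of the host exon downstream of the insertion. Compare that length with the missing 100 to 150 bp first, then the upstream piece and the whole exon. Some insertions splice normally, so this needs confirming by sequence. The alternatives are a natural minor isoform, which the wild-type smear leaves open, a cryptic splice site, or mispriming.

Repeat the PCR on wild types, heterozygotes and, if available, homozygotes, using the same tissue, equal input and about 28 to 30 cycles. Resolve it on 2% agarose, then excise and sequence the band, cloning it if necessary. An insertion effect should be specific to or stronger in carriers and may increase with allele dose, whereas a natural isoform should be similar across genotypes. Unrelated sequence calls for new primers.

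If the junction is real, check its reading frame and measure it by junction-specific qPCR. Endpoint PCR exaggerates short products, while nonsense-mediated decay can hide frameshifted ones, so the deciding measurement is how much correct mRNA and protein Cre-negative homozygotes retain. If the downstream piece is skipped, measure its junction with the next exon against wild type, because distant assays also count defective transcripts and can look normal.

Near-normal levels in healthy animals mean the allele is probably usable, while a substantial loss argues for moving the insertion. Check Cre-positive tissue as well, because the donor survives recombination and a minor product that bypasses the stops can become dominant. In frame, it may rescue the knockout, whereas a frameshift can still give a null.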